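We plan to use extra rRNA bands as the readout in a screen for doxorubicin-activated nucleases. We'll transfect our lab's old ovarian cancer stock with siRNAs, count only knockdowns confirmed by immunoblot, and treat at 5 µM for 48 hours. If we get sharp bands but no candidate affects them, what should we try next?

Most people would blame failed knockdown, but your immunoblots address that.

I'd question the assumption that an old stock contains only the machinery you know about. Unlisted cargo can generate the very signal being scored. Certain Bacillus production strains, for example, have leftover vector DNA in their chromosome, and can test positive for a plasmid they never received.

Your cargo could be Mycoplasma, in which case a wider screen might chase a specificity that uninfected cells lack. Chemotherapy typically smears rRNA in clean cells, while infection can produce discrete bands by an unsettled mechanism.

Test the screened cultures for Mycoplasma by PCR, and ideally the stock before you begin. If positive, repeat the treatment in clean or cured and retested cells, alongside untreated controls. Should the bands become a smear, make that your readout. Add candidates for site-specific cutting only if clean cells still give bands.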